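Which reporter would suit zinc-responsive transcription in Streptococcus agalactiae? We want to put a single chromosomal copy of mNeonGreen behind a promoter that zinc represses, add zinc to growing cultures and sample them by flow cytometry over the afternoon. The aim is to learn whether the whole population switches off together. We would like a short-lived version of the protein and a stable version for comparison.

Most people would pick an ssrA tag ending in ASV for turnover, and perhaps one ending in LDD as the stable partner. A related species gives you reason to test both assumptions. In a strain of S. pyogenes, single-copy mNeonGreen with ASV is barely visible by widefield microscopy, even when strongly expressed. LDD cells are visible, but their cultures lose around half their fluorescence within three hours of a translation block. Your organism and cytometer may behave differently.

Build ASV and LDD versions of your species' own tag, plus untagged and promoterless strains. Grow them in your assay medium without added zinc, and first see which separate clearly from the promoterless population. Without that separation, you cannot distinguish on from off.

Provided the strains are spectinomycin-sensitive, split exponential cultures and add 100 µg/mL spectinomycin or water. Measure immediately and three hours later. You want tagged cells that fade substantially but remain above background, while blocked untagged cells change little.

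Take the fastest-fading tag that passes into one trial zinc shutdown, and use the untagged strain as your stable comparison.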